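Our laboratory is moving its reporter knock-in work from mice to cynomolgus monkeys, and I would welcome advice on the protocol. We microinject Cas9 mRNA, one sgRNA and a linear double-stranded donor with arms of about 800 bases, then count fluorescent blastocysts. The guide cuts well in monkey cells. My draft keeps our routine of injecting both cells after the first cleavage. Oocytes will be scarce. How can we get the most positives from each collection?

Knock-in rates depend on embryo stage differently in the two species. Mice favour the late 2-cell stage, whereas cynomolgus embryos do best as zygotes, much worse at two cells and worst at four. Your draft would therefore probably waste embryos, and waiting until nearer genome activation would waste more.

Look for two pronuclei from about six hours after sperm injection, and deliver 1–3 pl once you see them. Use 100 ng/µl each of Cas9 mRNA and donor, with 50 ng/µl sgRNA.

Seek your extra yield by briefly suppressing microhomology-mediated end joining, which competes with homology-directed repair. Include 100 ng/µl CasRx mRNA and three or four guides against POLQ transcripts, each at 50 ng/µl. Divide every collection between POLQ and control guides for at least three rounds, and verify knockdown by quantitative RT-PCR. Compare positive blastocysts per injected embryo within collections, and sequence both junctions.

The stage ranking has narrow support, so the gap at your locus is uncertain. If you try later injection, keep it only if it outperforms concurrent zygotes.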